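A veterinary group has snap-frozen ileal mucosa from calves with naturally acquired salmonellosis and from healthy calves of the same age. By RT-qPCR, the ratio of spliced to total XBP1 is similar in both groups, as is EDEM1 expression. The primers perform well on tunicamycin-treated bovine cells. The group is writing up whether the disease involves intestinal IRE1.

Writing "IRE1 is inactive" would mistake the absence of one product for the silence of its sensor. Spliced XBP1 accumulates only when cleavage by IRE1 is followed by ligation by RTCB. If infected mucosa loses RTCB, splicing and its target EDEM1 could stay level while phosphorylated IRE1 drives JNK. Primer validation in healthy cells cannot exclude this.

The measurement must therefore avoid ligation. Homogenise tissue with phosphatase inhibitors and blot total IRE1 and the phosphosite corresponding to human Ser724, validating the antibody by knockdown in bovine cells. Divide phospho/total in sick calves by phospho/total in controls. An increase beyond animal-to-animal variation indicates activation, with splicing reported as a separate result. Blot RTCB and phospho/total JNK too.

Clinical samples miss the onset, so follow infected and mock bovine epithelial cultures at 1, 4, 8 and 24 hours, with IRE1 knockdown to test JNK dependence.

Findings elsewhere are inconsistent, and the mismatch cannot be assumed in cattle. See whether those infected cultures still splice when given tunicamycin.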